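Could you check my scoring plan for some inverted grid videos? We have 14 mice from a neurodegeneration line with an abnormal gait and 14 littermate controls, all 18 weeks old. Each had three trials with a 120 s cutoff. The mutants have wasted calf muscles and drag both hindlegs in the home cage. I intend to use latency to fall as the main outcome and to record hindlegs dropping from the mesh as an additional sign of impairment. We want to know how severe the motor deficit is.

Your plan suits these animals. Hindpaws leaving the mesh can mislead when mice are uncoordinated but still strong. In that setting, affected animals cling with all four feet while healthy ones climb and swing by their forelimbs, so a release may reflect ability. Your mutants have wasted calves and drag their legs, which gives you good reason to read their dangling as weakness.

Go ahead with latency as the primary outcome. Have an observer work from coded files, timing each trial from inversion until the fall or 120 s. Choose one summary per mouse in advance, such as the mean of its three trials, and treat the mouse as the unit of analysis. Compare genotypes with a Mann-Whitney test, plot every animal, and state how many reached the cutoff. Report body weight too, because it affects hanging time.

For the secondary outcome, mark whether the hindlegs drop and fail to regain the wire, and give the proportion of mice affected in each group. Describe the result as a deficit in hanging ability consistent with their hindlimb weakness.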